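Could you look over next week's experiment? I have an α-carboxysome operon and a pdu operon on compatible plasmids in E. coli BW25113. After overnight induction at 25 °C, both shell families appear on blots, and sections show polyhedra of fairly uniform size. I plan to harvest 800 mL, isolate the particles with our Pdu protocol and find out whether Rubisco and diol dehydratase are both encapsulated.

Harvest two 400 mL portions instead. Your protocol may recover only the particles carrying dehydratase, making packaged Rubisco look absent. Matching sizes, and even shared shell proteins, do not guarantee co-purification.

Run your Pdu protocol unchanged on the first portion. Wash the second in TEMB, then sonicate it in TEMB with 10% CelLytic B and protease inhibitors, using twelve 30-second bursts with equal rests. Clarify at 12,000 × g for 10 minutes and pellet at 47,000 × g, trying 30 minutes. Spin the resuspended material through 10–50% sucrose at 105,000 × g for 30 minutes, and find the particles by immunoblot, probably near 40%.

Above all, test each preparation for both activities. Add blots for both shells and electron microscopy. Should an enzyme be missing, search the lysate and discards.

I would expect each enzyme mainly in its own preparation, but that needs verifying in E. coli, so process each single-plasmid strain both ways. Finally, image the two cargoes in different colours in intact cells, as purification could miss particles holding both.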